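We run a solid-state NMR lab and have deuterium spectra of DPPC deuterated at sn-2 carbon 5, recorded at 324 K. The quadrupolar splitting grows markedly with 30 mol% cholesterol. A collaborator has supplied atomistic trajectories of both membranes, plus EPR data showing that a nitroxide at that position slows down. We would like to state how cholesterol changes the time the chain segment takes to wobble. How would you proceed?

Your splitting measures order, so the time needs its own determination. Putting the higher order into a cone model with one diffusion coefficient will automatically shorten the time. In fluid DPPC simulations, diffusion slows enough to cancel that effect, leaving the segment's time nearly constant. The nitroxide meanwhile slows by around a factor of two, so its ratio cannot fill the gap.

1. In the unlabelled lipids, cross the two C–H bond vectors at your carbon and normalise to get u. A single bond is a different axis and can show a speed-up that the segment axis lacks.

2. Average P2(u(0)·u(t)) over lipids and time origins until it levels off.

3. For each membrane, fit S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)].

4. Compare S and wτ1 + (1 − w)τ2 as two distinct results.

Not every group finds this behaviour, so test it on your samples. Measure deuterium relaxation rates and compare them with rates calculated from the trajectories, using the individual bonds for that calculation.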